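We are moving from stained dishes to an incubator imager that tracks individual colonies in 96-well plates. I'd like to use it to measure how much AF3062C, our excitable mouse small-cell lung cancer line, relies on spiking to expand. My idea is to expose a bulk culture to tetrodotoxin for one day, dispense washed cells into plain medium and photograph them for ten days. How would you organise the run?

I would move the drug into the imaging plate. As drafted, every photograph shows cells already released from the block, and frequent imaging cannot repair that. In this line, a day's exposure followed by washing can boost colony formation, while sustained exposure suppresses it, so your curves could suggest that spiking holds growth back. Dispense untreated cells, add 1 µM tetrodotoxin or vehicle a day later, and maintain it across ten days of imaging. Label any washed wells as a withdrawal condition, and estimate reliance on spiking from the continuously treated wells.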